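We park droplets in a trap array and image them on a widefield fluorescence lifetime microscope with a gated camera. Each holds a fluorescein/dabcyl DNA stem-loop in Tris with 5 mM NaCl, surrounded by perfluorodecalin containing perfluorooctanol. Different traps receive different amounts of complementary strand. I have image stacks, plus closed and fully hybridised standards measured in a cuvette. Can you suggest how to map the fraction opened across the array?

A map made straight from those stacks could misreport opening in every trap, including those without complement. At low salt, this oil formulation can change a stem-loop's decay in a way that cuvette standards never reveal. The interface is implicated, and stationary droplets have one too, whichever detector you use.

Reload the array with 150 mM NaCl in all DNA solutions and diluents, buffered with 25 mM Tris at pH 7.5 plus 0.2 mM MgCl2. Include droplets of stem-loop alone and of preannealed duplex, and measure those same solutions in bulk through the same optics.

Their lifetimes and amplitudes should agree and stay steady for as long as you normally park them. Take that test seriously, as 150 mM derives from one hairpin and carrier recipe. If a gap remains, add salt to both preparations until it closes, or else test a better-passivating surfactant. Avoid correcting the old images by a guessed offset, since even its sign needs measuring.

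Then fit each trap to (1−α)F_closed + αF_duplex, using fixed, amplitude-normalised standards convolved with your instrument response, and map α.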